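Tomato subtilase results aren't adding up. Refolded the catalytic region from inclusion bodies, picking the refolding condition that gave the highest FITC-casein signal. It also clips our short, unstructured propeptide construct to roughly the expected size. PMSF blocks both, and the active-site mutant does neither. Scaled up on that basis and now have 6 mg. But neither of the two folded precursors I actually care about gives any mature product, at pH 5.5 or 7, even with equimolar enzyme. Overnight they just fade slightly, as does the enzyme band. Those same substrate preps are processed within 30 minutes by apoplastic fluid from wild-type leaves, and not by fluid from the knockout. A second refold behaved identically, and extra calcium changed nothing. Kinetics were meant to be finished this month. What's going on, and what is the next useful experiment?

Most likely your refold has a working catalytic site but isn't fully native. Casein and an unstructured propeptide are easy targets, so your screen never selected for precursor processing. Plant subtilases generally need their prodomain to fold, and your construct may also lack PA or C-terminal regions needed for recognition.

Next, express the full-length preproenzyme and its active-site mutant in Nicotiana benthamiana, collect apoplastic fluid after four or five days, and test both precursors.

Meanwhile, add your refold to knockout fluid, with wild-type fluid as the control:

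- If processing returns, the enzyme needs a partner or activates another protease.
- If it doesn't, a defective prep remains likeliest.

Hold off on kinetics with the 6 mg, and choose future preps by precursor cleavage. Wild-type fluid can give you comparative time courses this month.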